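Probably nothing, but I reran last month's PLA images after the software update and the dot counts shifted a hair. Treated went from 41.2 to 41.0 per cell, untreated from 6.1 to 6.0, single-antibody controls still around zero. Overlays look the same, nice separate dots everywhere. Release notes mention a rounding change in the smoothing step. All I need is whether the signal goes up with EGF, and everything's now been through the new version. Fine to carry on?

Yes, carry on. Shifts of 0.1 to 0.2 dots per cell are what you'd expect from a rounding change nudging a few borderline spots below threshold, and they're tiny beside your nearly sevenfold increase with EGF. Your single-antibody controls are clean, the dots are well separated, and everything has been through the same version, so the comparison holds.

Just record the version number for your methods and use the new counts throughout.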